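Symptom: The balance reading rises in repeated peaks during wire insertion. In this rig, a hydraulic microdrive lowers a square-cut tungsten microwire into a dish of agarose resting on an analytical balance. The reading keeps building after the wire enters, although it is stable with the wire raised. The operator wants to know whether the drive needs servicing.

Likely causes: A blunt end can compress the gel and break it in successive cones, producing peaks and a slope tens of times steeper than straight cracking would. Shaft friction can also build with depth. Servicing the drive corrects neither.

Checks:

1. View the wire from the side and record video with DiI (2 mg/mL in ethanol) at the entry site. Cracks take up the dye within seconds. Look for branching cones and penetration well below the drive's travel.
2. Keep logging during retraction. A reading substantially below baseline suggests friction or adhesion. Each 100 mg corresponds to about 1 mN.
3. Repeat at a fresh site with a lubricated wire, again on video. Lower force with unchanged cracks points to friction.

Remedy: For cones, try a finer, pointed wire. For friction, try lubrication, which can lower the peak severalfold. Both may be needed. Slowing down can reduce force while leaving the cones in place.

Limits: Evidence for tungsten is preliminary, and reports differ among laboratories. Confirm the remedy by imaging again on your rig.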